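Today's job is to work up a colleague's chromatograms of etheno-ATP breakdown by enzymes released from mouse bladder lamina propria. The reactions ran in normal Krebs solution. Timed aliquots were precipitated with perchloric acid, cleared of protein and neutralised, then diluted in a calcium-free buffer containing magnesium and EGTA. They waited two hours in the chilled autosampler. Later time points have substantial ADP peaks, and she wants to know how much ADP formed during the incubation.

Could the ADP have built up in the autosampler? That would be a concern with active enzymes. In this bladder mixture, chelating calcium while leaving magnesium can hasten ATP breakdown and stop ADP breakdown, despite what NTPDase1's prominence suggests. Not every lab finds the same behaviour, so with live samples I would check the diluent against each substrate separately.

But these aliquots were acid-precipitated and cleared before they met EGTA. No working enzyme remained for the ions to influence, so I can read the peaks as usual.

I will identify and integrate etheno-ATP, ADP, AMP and adenosine against standards, then convert the areas to amounts. For each time point, the ADP percentage is 100 × etheno-ADP / the sum of all four species. I will subtract the percentage in enzyme-free substrate taken through the same extraction, which covers both stock impurity and chemical breakdown. Then I will plot the replicate means and their spread against incubation time. She can report that curve as net ADP accumulation in Krebs solution.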